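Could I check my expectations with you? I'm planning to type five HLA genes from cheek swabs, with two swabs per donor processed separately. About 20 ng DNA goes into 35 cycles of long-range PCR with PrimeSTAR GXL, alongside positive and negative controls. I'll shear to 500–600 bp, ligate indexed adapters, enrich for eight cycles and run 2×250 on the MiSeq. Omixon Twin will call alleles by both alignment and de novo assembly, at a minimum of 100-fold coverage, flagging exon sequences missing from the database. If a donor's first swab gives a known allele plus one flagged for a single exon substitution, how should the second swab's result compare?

What matters is whether any step could put the same wrong base into nearly all the reads from one allele. Your 20 ng contains roughly 3,000 copies of each allele, and probably hundreds of usable long templates even allowing for bacterial DNA and fragmentation. GXL is a proofreading enzyme, and a first-cycle error or a base damaged during swab storage would affect only one template's descendants, well under 1% of the product. It could dominate only if the extract were so poor that amplification began from one or two molecules.

The later handling has even less leverage. Shearing can oxidise guanine, end repair can miscopy damaged ends, and the eight enrichment cycles and sequencing add their own errors. These are scattered over separate fragments, however, while a real heterozygous substitution should appear in roughly 50 of 100 reads, on both strands and linked to one haplotype.

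The remaining possibility is a PCR chimera or a phasing or mapping error, which could place a base from the other allele or a related gene on the wrong background. A software error could recur in both swabs, but agreement between alignment and de novo assembly, with overlapping read pairs linking the base to its neighbours, makes that unlikely.

You should expect the second swab to give the same known allele and the same flagged allele, with the identical substitution at the same position. That would be good evidence that the donor carries a variant absent from your database. A discrepancy would be unusual and would point first to a poor extract or a sample mix-up.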